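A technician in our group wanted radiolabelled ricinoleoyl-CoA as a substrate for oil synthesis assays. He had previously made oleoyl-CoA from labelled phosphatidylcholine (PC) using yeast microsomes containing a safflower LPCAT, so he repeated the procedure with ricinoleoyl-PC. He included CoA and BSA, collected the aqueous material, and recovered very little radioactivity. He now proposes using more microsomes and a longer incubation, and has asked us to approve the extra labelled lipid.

Scaling up is unlikely to help, because extra microsomes bring extra thioesterase. Yeast membranes hydrolyse ricinoleoyl-CoA at about five times the rate of oleoyl-CoA. The BSA that preserved his earlier product does little for this one, and adding unlabelled oleoyl-CoA will not save it. Transfer may have been efficient, with nearly all the product passing into chloroform as ricinoleic acid.

He should first trace the label on a small scale.

1. Incubate ricinoleoyl-CoA and oleoyl-CoA separately with empty-vector membranes and the working amount of BSA to compare their survival.
2. Apply 9 nmol labelled PC to freeze-dried LPCAT microsomes (about 40 µg protein) from a strain without its own LPCAT. Incubate for 60 minutes at 30 °C in 100 µl of pH 7.2 phosphate buffer containing 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA.
3. Include an empty-vector blank and a reaction with more DTNB than free thiol. DTNB scavenges CoA, so it should nearly abolish both products unless a phospholipase is responsible. Omitting CoA is inadequate, as thioesterases liberate it from the oleoyl-CoA.
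4. Partition with acetic acid and chloroform/methanol, discarding nothing. Most intact ester travels with the denatured BSA.
5. Isolate and count the free acid from the chloroform by TLC.
6. Rinse the aqueous phase and protein with chloroform three times, then saponify, acidify, extract, separate and count.
7. Add the ester and free acid dpm, subtract the blank's total, and divide by specific radioactivity.

That sum measures transfer. Only the surviving ester counts towards preparative yield, and he should expect traces.

To obtain his reagent, he should recover the free ricinoleic acid and attach CoA in a separate reaction, either chemically or with an acyl-CoA synthetase. That conversion is not guaranteed to work well, so he should pilot it before we commit more labelled lipid.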